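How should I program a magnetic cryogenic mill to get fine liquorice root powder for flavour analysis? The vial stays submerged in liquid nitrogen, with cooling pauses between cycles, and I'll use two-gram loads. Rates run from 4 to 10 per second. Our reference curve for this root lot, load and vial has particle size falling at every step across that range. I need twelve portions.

**Best answer:** Heat driving off the aroma is the usual fear, but submersion and cooling pauses take care of that.

Wanting the finest powder invites choosing the highest setting, and many processes fall off when overdriven. Gourd seeds soaked in bacteria that deliver a gene-silencing treatment, for example, respond less often in a dense suspension than in a fairly dilute one, possibly through stress. Similarly, in a mill that reaches 15 per second, root can come out twice as coarse there as at 10, even with several extra cycles.

That trap needs an available setting beyond the optimum, and you have none. Your own curve is still improving where the dial ends. Select the maximum, precool for five minutes, and grind for the duration that the curve specifies. Run all twelve portions that way, with no further rate trials.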